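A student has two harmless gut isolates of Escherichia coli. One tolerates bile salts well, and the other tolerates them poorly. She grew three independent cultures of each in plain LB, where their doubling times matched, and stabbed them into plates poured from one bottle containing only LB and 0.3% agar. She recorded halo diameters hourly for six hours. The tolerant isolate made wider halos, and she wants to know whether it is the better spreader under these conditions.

A halo grows as cells multiply, consume nutrients and swim outward through the pores of the gel. After an initial lag, its radius increases roughly linearly:

r(t) = r₀ + v × (t − lag).

The expansion rate v depends on swimming behaviour, growth and the gel. A difference in v can be assigned to the cells when the gel is the same.

That condition can fail when bile salts are mixed into the plates. Even 0.1% can soften 0.3% agar, so halos may widen without any change in motility. Exposing cells beforehand and using bile-free plates removes that confound, although a response may fade once the bile is gone.

Here, every plate came from one bottle of LB and agar. Bile tolerance is simply a trait of the isolates, and neither the gel nor the cultures received any bile. Both isolates face the same gel, so the ordinary comparison holds.

1. Halve each diameter to obtain the radius.
2. Plot radius against time for each plate, and keep the linear portion, before the halo nears the wall.
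3. Fit a line to that portion. Its slope is v, which separates the rate of advance from any difference in lag.
4. Average plates from the same culture, giving three independent rates per isolate.
5. Calculate the difference D = mean v(tolerant) − mean v(sensitive). Its standard error is √(s₁²/3 + s₂²/3), where s₁ and s₂ are the standard deviations of the rates. Use these to form a Welch 95% confidence interval.

If the interval lies above zero, she can report that the tolerant isolate spreads faster in soft LB agar. The matching doubling times point towards swimming or chemotaxis as the reason, although two isolates cannot show that tolerance causes the difference. Her existing plates answer the question.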